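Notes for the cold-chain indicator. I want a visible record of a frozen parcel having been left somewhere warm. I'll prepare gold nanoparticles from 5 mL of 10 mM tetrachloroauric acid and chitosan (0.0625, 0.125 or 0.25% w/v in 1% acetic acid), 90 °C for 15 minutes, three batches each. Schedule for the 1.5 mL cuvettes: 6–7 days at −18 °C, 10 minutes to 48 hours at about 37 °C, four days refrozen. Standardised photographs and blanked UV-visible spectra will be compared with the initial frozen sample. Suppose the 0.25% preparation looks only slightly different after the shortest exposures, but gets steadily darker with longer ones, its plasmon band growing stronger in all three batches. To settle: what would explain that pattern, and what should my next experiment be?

I start with dissolved gold(III), which chitosan reduces rather slowly. Fifteen minutes at 90 °C may well leave some as gold(III) or gold(I), contributing no plasmon band. Nothing removes that gold or the excess chitosan, so both enter the cuvette. Freezing largely stalls the reaction, and warming lets it resume on existing particles, probably fastest with the most chitosan.

Could the freezer be aggregating the particles instead? Ice does concentrate them, and the exposed samples get one more freeze than my reference. But they all share nearly the same frozen history, so freezing would have to act in proportion to the warm interval. The shortest exposures change only slightly, which caps the freezer's contribution. Aggregation also usually broadens and red-shifts the band while weakening the original peak.

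Evaporation could concentrate the sample, but substantial darkening would require a visible volume loss, which is unlikely in capped cuvettes.

I therefore read this as a real record of warm time, most likely from continued reduction of leftover gold. Next I would split a 0.25% batch, dialyse one portion cold against dilute acetic acid to remove soluble gold, and add tetrachloroauric acid back to half of that portion. I would warm all three alongside frozen controls, following the spectra and measuring gold in particle-free ultrafiltrates. Darkening should weaken after dialysis and return with added gold, while absorbance near 400 nm rises as more metal forms. If so, leftover precursor is what I must standardise to set the indicator's timing and range.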